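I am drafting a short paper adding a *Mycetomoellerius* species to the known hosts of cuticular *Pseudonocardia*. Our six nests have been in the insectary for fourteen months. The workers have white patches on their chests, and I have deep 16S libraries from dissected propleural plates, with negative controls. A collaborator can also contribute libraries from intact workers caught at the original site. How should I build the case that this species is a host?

Publishing now could credit the species with a symbiont it never wears in nature. Fourteen months is long enough for workers to pick up *Pseudonocardia* indoors, and negative controls cannot reveal real colonization. Long retention of native strains in *Acromyrmex* is no guarantee for your genus. Your collaborator's libraries cannot close the gap, because intact ants may contain nearly identical gut bacteria. For now, the status is unknown.

Return to the site and fix young workers and foragers from several nests immediately. Sequence plates and guts separately, without culturing, with blanks and a wild carrier for reference. Identify the genus from sequence, since other Actinobacteria also make white patches.

Claim a new host only if the wild plates are consistently positive. If they are negative after adequate sampling, report absence at that site and treat insectary positives as probably acquired. With reliable detection, n negative nests give a 95% prevalence ceiling of 1 − 0.05^(1/n).

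Few colonies have been followed into captivity, so keep these nests and test them again later.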